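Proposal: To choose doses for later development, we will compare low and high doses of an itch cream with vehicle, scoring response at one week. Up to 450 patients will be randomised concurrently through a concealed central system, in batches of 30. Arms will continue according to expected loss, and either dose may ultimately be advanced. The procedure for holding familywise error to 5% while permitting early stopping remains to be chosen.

Review: Many readers will fear that recruiters could steer patients towards a favoured dose, but concealed allocation prevents that. My concern is that a provisional estimate can become a final one simply by looking persuasive. Rules that spend observations only on open questions probably lock in some chance results in this way. An inactive dose with ten fortunate patients could stop recruiting and still be advanced, wasting the next trial.

The proposal should acknowledge that expected-loss dropping can carry familywise error above 5%, even at full enrolment with one unaltered final decision. I recommend making the first stage the means of control. Show that a single analysis of 450 has enough power and spare type I error. Then simulate dropping with both doses equal to vehicle and the total fixed, adding 30 patients to the first stage until error is within target. Verify power with an active dose. The stopping threshold comes afterwards, and should be the largest that preserves both error and power. Report those rates from 5,000 new simulations per scenario, separate from the ones used for tuning.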